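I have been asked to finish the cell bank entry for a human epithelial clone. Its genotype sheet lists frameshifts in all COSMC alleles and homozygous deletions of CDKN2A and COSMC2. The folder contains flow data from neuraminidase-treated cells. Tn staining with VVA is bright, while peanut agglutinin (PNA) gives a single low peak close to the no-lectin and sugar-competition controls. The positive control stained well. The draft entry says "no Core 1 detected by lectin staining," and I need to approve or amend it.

My first question is whether these cells still have a way to fold the Core 1 synthase, C1GALT1. COSMC frameshifts alone would leave that open. Human cells expressing COSMC2 appear able to use it as a weak backup chaperone, and their low PNA signal can then be real Core 1.

This sheet lists COSMC2 as deleted on both copies, though. With both chaperones gone, that route is closed, and I can read the plots in the ordinary way.

The cells received neuraminidase, so sialic acid should not be concealing Core 1. The positive control tells me that the PNA worked. Bright VVA fits the expected buildup of Tn, and the single low PNA peak gives no hint of unedited cells in the stock. Its position near the controls is what I expect from background.

I will approve the wording, record both chaperone genotypes beside it and attach the plots. The entry already limits its claim to lectin staining, and the clone needs no more editing before it is banked.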